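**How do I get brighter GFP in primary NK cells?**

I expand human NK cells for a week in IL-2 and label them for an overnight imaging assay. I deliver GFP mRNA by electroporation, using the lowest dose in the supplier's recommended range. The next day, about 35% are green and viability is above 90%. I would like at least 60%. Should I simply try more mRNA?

Yes. Raising the dose is a poor first move when NK cells receive BaEV-enveloped lentivirus, because ordinary medium is too thin for efficient transduction. There, 24 hours in methylcellulose at about 3 centipoise gives severalfold more positive cells, apparently provided the envelope's receptors are present.

You are electroporating, so your mRNA enters through membrane pores and no particle has to bind a receptor. Keep the recommended buffer, try three higher doses alongside a mock control, and measure GFP and viability the next day. Choose the lowest dose that meets your target.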